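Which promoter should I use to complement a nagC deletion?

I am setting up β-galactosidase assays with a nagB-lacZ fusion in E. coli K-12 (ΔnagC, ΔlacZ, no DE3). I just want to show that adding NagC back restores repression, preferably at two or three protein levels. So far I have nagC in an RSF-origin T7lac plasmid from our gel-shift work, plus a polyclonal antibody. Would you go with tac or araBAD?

You may need neither. It is easy to assume your plasmid will be silent or stuck at one leaky level without DE3, but high-copy T7lac constructs can give IPTG-dependent expression there, enough to surpass a scarce regulator's normal amount. Check that before losing a week to cloning.

1. Transform your reporter strain with the gel-shift plasmid.
2. Set up 0, 3, 5, 10 and 15 µM IPTG, with 100 and 1000 µM as high points. Jumping straight to 1 mM could skip the useful range.
3. Take cells at OD600 0.6 and run a western, normalized to total protein. Include a nagC-positive strain to show the native level.
4. Select two or three doses with distinct band intensities and assay those.
5. Run empty vector at every selected dose. Leaving out IPTG does not guarantee an absence of NagC.

This has not been established across backbones and strains, so trust your western over anyone's recommended concentration. Switch to a host promoter if NagC is invisible or constant. For native amounts or less, use a tightly regulated low-copy or chromosomal construct.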